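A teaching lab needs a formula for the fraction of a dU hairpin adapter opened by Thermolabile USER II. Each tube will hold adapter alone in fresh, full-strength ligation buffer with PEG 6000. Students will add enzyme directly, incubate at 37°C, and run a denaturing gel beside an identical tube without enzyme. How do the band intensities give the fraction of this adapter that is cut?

Band intensity is proportional to the number of intact molecules. With N molecules loaded and signal k per molecule, the untreated band is U = kN. Cutting a fraction f leaves T = kN(1 − f). Dividing gives f = 1 − T/U.

This number would mislead if used to represent ligated product in a heated, twofold-diluted Quick Ligase reaction, where only about a tenth is cut. Here, free adapter in fresh buffer is itself the subject, and it cuts almost completely, even with 17.5% PEG 6000. Add enzyme directly, load equally, and report f.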